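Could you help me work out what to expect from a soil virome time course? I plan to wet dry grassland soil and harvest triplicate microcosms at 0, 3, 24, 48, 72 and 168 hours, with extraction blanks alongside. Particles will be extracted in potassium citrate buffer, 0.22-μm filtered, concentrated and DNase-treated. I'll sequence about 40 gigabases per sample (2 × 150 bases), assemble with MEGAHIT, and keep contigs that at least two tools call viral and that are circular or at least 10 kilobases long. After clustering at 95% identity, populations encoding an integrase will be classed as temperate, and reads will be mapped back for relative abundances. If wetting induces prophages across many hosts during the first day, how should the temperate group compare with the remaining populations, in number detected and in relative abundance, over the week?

Let's picture what induction sends through the filter. Prophages inside cells are largely excluded, but once induced they become DNase-protected particles. Induction across many hosts therefore adds many temperate populations to our virome.

Now suppose we miss that pulse despite clean blanks. Working backwards, we reach the integrase call, which no blank tests. A 10-kilobase piece of a 40-kilobase temperate genome has roughly a one-in-four chance of carrying the gene, so our remaining group will contain temperate phages. To erase the contrast, though, that group would have to be dominated by induced phages, or we would have to recognise almost none. At 40 gigabases per sample, abundant induced phages should often assemble well, and each population needs only one good assembly if we map every sample to a shared catalogue. We should expect an undercount and a softened contrast, with the direction preserved. Repeating the comparison on circular genomes would check this.

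We could also be misled because abundances are shares. Virulent phages multiplying on revived hosts could hide a temperate rise if they increased just as quickly. However, they must first find active hosts, whereas prophages are already inside theirs. Under widespread induction, this competition is more likely to shape the later decline than to cancel the early rise.

So, if the hypothesis holds, we expect the temperate group to gain in both number detected and summed relative abundance, disproportionately to the remaining populations. Little may show at 3 hours, because hosts must revive and lyse, but the rise should be clear by 24 hours and probably peak at 24 to 48 hours. From 72 to 168 hours it should level off or recede as particles adsorb or decay and lytic infections spread. The temperate group may remain a minority throughout, so the signature is its increased share over time zero.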